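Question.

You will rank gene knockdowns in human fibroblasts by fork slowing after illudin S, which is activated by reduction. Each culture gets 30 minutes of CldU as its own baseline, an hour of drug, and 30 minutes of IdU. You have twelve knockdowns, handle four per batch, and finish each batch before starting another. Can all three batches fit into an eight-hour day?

Model answer.

Differences in natural fork speed are little concern, since each culture supplies its own baseline. However, adding up the listed steps assumes that the response is complete when treatment ends. Slow responses scored on such a schedule appear absent, just as Toxoplasma mutants that survive atovaquone seem dead at one week because their visible plaques need about twelve days.

Three two-hour batches would fit, but would understate slowing and could rank defective knockdowns as normal.

Illudin S's effect builds for hours after washout, probably through delayed adduct formation. Keep CldU before treatment, and add three drug-free hours before IdU. This takes priority over contiguous tracks, so rank by the ratio of median lengths. Each batch then takes five hours plus washes. Schedule three days, each with matched vehicle and PCNA-K164R controls.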